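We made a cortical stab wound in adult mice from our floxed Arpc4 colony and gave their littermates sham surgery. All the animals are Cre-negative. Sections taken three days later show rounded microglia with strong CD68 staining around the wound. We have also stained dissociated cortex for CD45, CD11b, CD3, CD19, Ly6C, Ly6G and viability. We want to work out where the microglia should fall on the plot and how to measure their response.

A cell's position on each axis reflects how much of that protein its surface carries. A gate therefore recovers microglia only while they retain the markers that define it.

When microglia develop without Arp2/3, activation markers can rise while identity markers fall, and cells are affected unequally. They can then stay CD45-low while some drop out of the CD11b gate. That requires an actual deletion. These mice have no Cre, so Arpc4 is intact, and their rounded cells reflect injury.

Injured tissue generally keeps its microglia CD11b-positive and often raises their CD45. The conventional analysis follows from this.

1. Gate live, single CD45-positive cells and exclude CD3, CD19, Ly6C and Ly6G, because wounds admit blood cells.
2. Select CD11b-positive cells with low to intermediate CD45, leaving room for an upward shift.
3. For each marker, calculate fold change as each injured mouse's median intensity divided by the average of the sham medians.

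Report CD45-high cells separately. Recruited macrophages can overlap with reactive microglia, so brightness alone cannot establish origin.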